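Until enough time has passed, slow and feeble look alike. Take the oxidant burst of white blood cells, which we measure as light. In badgers and bears it peaks within a quarter of an hour. In horse assays, for reasons unsettled, it takes nearly an hour. Use the badger's schedule and you underrate the horse.

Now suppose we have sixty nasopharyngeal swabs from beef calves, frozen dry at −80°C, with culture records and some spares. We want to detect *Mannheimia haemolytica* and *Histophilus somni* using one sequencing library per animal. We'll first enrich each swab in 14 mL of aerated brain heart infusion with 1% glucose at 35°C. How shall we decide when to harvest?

We have two organisms and one stopping time, and if the quicker decides it, the slower will look scarce. *M. haemolytica* is our badger, finished by about 8 hours. Total 16S flattens by 10. Stop there and you understate *H. somni*, then probably blame its textbook need for CO₂ and supplements.

What no analogy could tell you is that it can grow in this broth, peaking around 14 hours. The evidence is thin, so use your spares, both positive and negative. Draw 1 mL at the outset and every two hours from 8 to at least 16. Plot each species' qPCR signal by culture status, and harvest when the two are jointly highest in the positives.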